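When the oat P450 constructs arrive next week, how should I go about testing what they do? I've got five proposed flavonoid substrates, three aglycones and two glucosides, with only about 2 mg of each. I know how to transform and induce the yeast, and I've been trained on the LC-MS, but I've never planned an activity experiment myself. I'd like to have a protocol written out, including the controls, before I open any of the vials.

I'd test all five in microsomes first, because glucosides enter yeast poorly and can be hydrolyzed, making negative feeding results unreliable. Your 2 mg will cover hundreds of reactions.

1. Induce the constructs and an empty vector in a strain with a plant reductase, such as WAT11. Include a known flavonoid P450 if available, ideally one that accepts your substrates, since it only validates the assay for those it turns over.
2. Break cells with glass beads in cold buffer, clear at 10,000 g, and pellet at 100,000 g for an hour. Store aliquots in buffer with 20% glycerol at −80 °C.
3. Make 10 mM DMSO stocks directly in the vials, then freeze aliquots in the dark. Run each diluted standard on the LC-MS.
4. Set up triplicate 100 µL reactions containing 50 mM potassium phosphate at pH 7.5, 100 µg microsomal protein and 50 µM substrate. Include empty vector, no NADPH and no substrate controls, and get the positive control working first.
5. Start with 1 mM NADPH and shake at 28 °C, stopping separate reactions at 0, 15 and 60 minutes with 100 µL cold methanol. Spin and inject.
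6. Look for products requiring both P450 and NADPH, especially hydroxylation (+15.995), desaturation (−2.016) and demethylation (−14.016).
7. Before rejecting a substrate, feed it at 25 µM to 1 mL induced cultures for 24 hours and compare with empty vector by LC-MS. Microsomes can miss activity even when expression is confirmed.

If only the positive control works, check expression by CO difference spectrum or western, though active preparations can lack a visible CO peak. Without an ultracentrifuge, precipitate microsomes with PEG 4000 and salt.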